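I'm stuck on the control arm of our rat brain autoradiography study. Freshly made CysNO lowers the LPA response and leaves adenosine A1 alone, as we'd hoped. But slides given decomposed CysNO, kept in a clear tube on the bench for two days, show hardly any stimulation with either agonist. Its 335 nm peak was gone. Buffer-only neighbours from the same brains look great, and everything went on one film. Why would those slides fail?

Most likely the aged solution itself. CysNO left in light and air can block receptor-stimulated GTPγS binding in brain sections, and losing A1 too suggests nonspecific interference. The missing peak only shows that CysNO is gone. I'd check these in order:

1. Breakdown products are the likely cause, though which one is unknown. Test cystine and nitrite at matched concentration.
2. The mix may be acidic, especially if only the fresh stock was neutralised. Measure pH at working dilution and adjust to 7.4.
3. If those slides shared a separate mix, a GDP or radioligand error is possible. Split one master mix next time.

Compare basal binding on your film. High basal suggests missing GDP, while low basal suggests inhibition or missing label.

Then test buffer, pH-matched vehicle, old solution and pH-corrected old solution on spare sections. Use spent donor as a control, even neutralised stock light-decomposed that day, only if it leaves both responses intact. For specificity, reverse the fresh effect with 1 mM DTT during labelling and repeat with fresh GSNO.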